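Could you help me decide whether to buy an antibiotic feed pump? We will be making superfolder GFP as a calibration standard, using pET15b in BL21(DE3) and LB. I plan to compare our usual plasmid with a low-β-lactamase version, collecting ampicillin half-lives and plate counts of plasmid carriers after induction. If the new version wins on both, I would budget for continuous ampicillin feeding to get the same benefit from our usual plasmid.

Hold the purchase until you have induced both plasmids with and without ampicillin. Your budget assumes that longer drug exposure produces the retention benefit. In this system, the benefit is essentially the same with no ampicillin.

Include uninduced controls, and plate six hours after induction and again next morning. Use 100 µg/mL for the usual marker and 20 µg/mL for the weak one, confirming that carriers plate fully and empty cells die. Divide selective by plain counts, then compare new minus usual between broths.

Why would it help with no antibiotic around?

The cause is unknown. Carriers making less enzyme may compete better against empty cells, or better selection in the starter may let fewer empty cells into the flask. What is settled is that the benefit does not require selection during expression.

Do not budget for extra GFP either, since loss is only postponed and yield does not measurably rise. This comparison does not test feeding itself, but matching gains remove your reason for buying the pump. If they match, leave it off the order.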